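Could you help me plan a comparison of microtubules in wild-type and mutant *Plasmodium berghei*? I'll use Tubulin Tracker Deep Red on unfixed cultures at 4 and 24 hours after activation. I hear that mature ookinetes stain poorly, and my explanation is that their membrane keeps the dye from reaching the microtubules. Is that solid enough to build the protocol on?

Your two time points need different preparation, because 4-hour females and zygotes label while intact, whereas 24-hour ookinetes give little or no signal. The membrane does limit dye access at that later stage, so you can build on your explanation.

Stain the early samples directly. Incubate the late ones in 250 µg/mL lysophosphatidylcholine for 2 minutes, wash, and add Tubulin Tracker at 1:2000 for 45 minutes at room temperature. Throughout, use PBS containing 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA.

Experience with this stain varies from lab to lab, so leave half of your first wild-type ookinete sample untreated, with the early cells as a positive control. Good labeling in that half means you can omit permeabilization.

The treatment only gets dye into some ookinetes, so an unlabeled mutant cell could still have normal microtubules. Process both genotypes together, report the proportion that labels, and confirm any apparent defect by fixed-cell immunofluorescence before attributing it to the mutation.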